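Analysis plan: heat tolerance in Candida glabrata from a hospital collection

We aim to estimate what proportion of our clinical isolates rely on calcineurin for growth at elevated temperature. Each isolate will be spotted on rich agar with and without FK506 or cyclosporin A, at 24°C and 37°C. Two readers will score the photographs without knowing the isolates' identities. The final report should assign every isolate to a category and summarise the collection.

Drug response and calcineurin dependence will be recorded as separate variables. In another yeast, Cryptococcus gattii, at least one strain responds weakly to both inhibitors although deletion clearly impairs its growth on agar at 37°C. That discrepancy is clearer for FK506 than for cyclosporin A. We do not assume it occurs in C. glabrata, but if it did, counting tolerant isolates as independent would bias our estimate downward.

1. The primary evidence for tolerant isolates will come from two independent deletions of the catalytic subunit in each. A sensitive control will be treated likewise. If paired mutants disagree, we will verify or remake them before classification.
2. Parents and mutants will be spotted in fivefold dilutions on YPD containing no drug, 1 µg/mL FK506 or 100 µg/mL cyclosporin A, and scored after 48 hours at 24°C and 37°C. Dependence will mean that both untreated mutants trail their parent more at 37°C than at 24°C. This score is qualitative and will not be used to explain tolerance.
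3. The same strains will be followed for 96 hours at both temperatures in triplicate shaken YPD cultures, inoculated at 0.2 OD600/mL. We include liquid because the tolerant C. gattii strain's mutants fare better than those of sensitive strains on agar, but similarly in flasks. With no evidence that either assay is more accurate, neither will override the other.
4. A drug will substitute for deletion in follow-up work on an isolate only after spot tests of vehicle, the standard dose and a higher soluble dose, with and without pretreatment. The treated parent must match the untreated mutant, and the treatment must not further impair the mutant at either temperature. If no treatment passes, mutants will be used.

We will report agar and liquid results separately, identify calls based on drugs alone, and count tolerant isolates without mutants as undetermined.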